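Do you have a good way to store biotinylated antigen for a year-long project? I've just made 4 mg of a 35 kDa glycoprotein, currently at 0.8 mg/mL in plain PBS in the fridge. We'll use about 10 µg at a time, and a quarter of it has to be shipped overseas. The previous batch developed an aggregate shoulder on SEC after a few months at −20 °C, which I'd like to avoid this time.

I'd snap-freeze single-use aliquots and store them at −80 °C. Slow freezing in PBS concentrates salt and lowers pH, which probably caused your shoulder.

1. Exchange into 20 mM HEPES, 150 mM NaCl, pH 7.4, with 8% sucrose, staying near 0.8 mg/mL.
2. Freeze and thaw one aliquot, then check SEC and binding before committing the batch. If it aggregates, try 10% glycerol instead.
3. Dispense 15 µL (12 µg) portions into low-binding tubes, keeping reserves as 100 µL portions to split once later.
4. Ship the 1 mg already aliquoted on dry ice, with a courier who replenishes it during customs delays.
5. Thaw quickly, spin before use and recheck SEC every three months.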